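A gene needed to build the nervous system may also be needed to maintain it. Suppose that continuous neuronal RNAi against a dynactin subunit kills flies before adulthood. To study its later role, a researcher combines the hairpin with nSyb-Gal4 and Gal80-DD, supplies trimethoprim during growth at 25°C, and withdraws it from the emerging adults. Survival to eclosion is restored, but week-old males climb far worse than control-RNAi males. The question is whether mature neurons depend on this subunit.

Rear the flies again at 18°C, still on trimethoprim, and keep them cool until they eclose. The drug stabilizes the Gal80-DD repressor, but at 25°C considerable nSyb-Gal4 activity escapes it. Partial repression can prevent lethality while leaving neurons damaged, so the existing result cannot distinguish faulty construction from failed maintenance. Cooling probably reduces Gal4 output, and it may also protect embryos and pupae, which do not feed.

To make the medium, vortex solid trimethoprim into food at 50°C to a concentration of 1 mM, or 0.29 g/L. Refrigerate it, covered, at 4°C for no longer than a week. Start experimental and control crosses together and expect development to last around three weeks. At eclosion, induce knockdown by transferring the progeny to unsupplemented medium at 25°C.

Record climbing on the first day of adult life and at weekly intervals, using a minimum of five cohorts of 10–15 males for each genotype. Normal initial performance followed by decline supports a maintenance role. Impairment from the outset suggests that knockdown began too soon.

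Next, examine the defect that the RNAi itself produces, in this case perhaps accumulations of vesicle proteins in axons. Score larvae raised with and without drug at both temperatures, and then newly emerged and aging adults. This can expose leak too weak to yield detectable reporter protein. An immunostained reporter remains useful for demonstrating induction between days 1 and 7. Whole-head qPCR cannot exclude leak, because other tissues mask neuronal transcript loss.

Experience with this procedure is limited, and drivers differ in temperature sensitivity, so each new combination needs these checks. Developmental knockdown should be reported as much diminished, with some residue possible. Warming may confound thermal or circadian measurements, and trimethoprim may confound work on immunity or gut microbes.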